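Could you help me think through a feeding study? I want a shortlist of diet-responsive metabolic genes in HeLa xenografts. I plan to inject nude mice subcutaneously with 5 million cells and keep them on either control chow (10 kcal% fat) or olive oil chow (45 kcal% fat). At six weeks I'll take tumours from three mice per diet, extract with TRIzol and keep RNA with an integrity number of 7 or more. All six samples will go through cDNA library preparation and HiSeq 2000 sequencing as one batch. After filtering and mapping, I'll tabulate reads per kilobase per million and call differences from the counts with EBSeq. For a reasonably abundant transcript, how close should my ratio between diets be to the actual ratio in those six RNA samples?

RNA sequencing samples fragments from each library, so a transcript's count follows its share of the RNA, weighted by its length and how efficiently it is copied and mapped. Those weights are nearly the same for a given transcript in every sample and cancel in a ratio. Preparing intact RNA in one batch helps keep them that way.

What remains is mostly counting noise and small differences between libraries. A transcript with 1,000 reads per sample has about 3% counting error, and library preparation typically adds several percent. Averaging three samples per diet reduces both.

Xenografts also contain mouse stromal RNA, some of which can map to conserved human genes. To distort a ratio appreciably, it would have to supply a substantial share of that gene's reads. This is unusual for a transcript abundant in the HeLa cells, and mapping to a combined human and mouse reference separates most such reads.

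Your ratio should therefore be close to the actual ratio in those six samples, as a rough estimate within 10 to 20% and often better. A true twofold difference would usually read between about 1.7 and 2.3. Use the counts with EBSeq's library size normalisation for the calls, as planned. Differences between mice will govern which genes reach significance, but the ratios themselves will be a sound basis for your shortlist.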